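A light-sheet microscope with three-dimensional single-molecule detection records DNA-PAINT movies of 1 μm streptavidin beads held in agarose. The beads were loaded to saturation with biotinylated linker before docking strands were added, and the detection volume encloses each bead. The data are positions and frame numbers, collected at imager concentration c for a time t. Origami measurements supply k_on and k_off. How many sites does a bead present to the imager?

Begin with one reachable site. It waits an average of 1/(k_on c) for an imager and stays occupied for 1/k_off. When waiting dominates, it produces an average of n = k_on c t events. An unreachable strand produces none, although capacity figures and bulk assays include it.

Summing over N reachable sites gives E ≈ Nn, so N ≈ E/n. Visits are approximately Poisson distributed, so at n = 1 about a third of sites go unvisited while others are revisited. Counting distinct spots therefore fails too.

To apply this, set n near one and merge consecutive, colocated detections into events across the whole bead. Simulate binding and release for various N, build the curve of E against N, and invert it for each bead. Half the movie should return the same N.

Expect hundreds of sites, potentially a thousandfold below nominal capacity, although that expectation rests on one bead product. Because the data fix only the product N k_on, report origami-equivalent accessible sites and keep the same on-rate in later calculations.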